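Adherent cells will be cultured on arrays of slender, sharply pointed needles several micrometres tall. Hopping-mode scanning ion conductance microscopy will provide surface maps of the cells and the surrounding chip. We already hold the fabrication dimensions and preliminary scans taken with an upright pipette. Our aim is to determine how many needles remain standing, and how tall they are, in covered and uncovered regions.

Before counting, we will calculate wall angle as arctan[(base width − tip width)/(2 × height)]. Walls a few degrees from vertical, with tips narrower than the aperture and far below pixel spacing, may never trigger the current setpoint. Flat areas and short bumps therefore will not count as losses.

For such needles, we will angle the pipette and hops about 33° above the substrate, retract beyond height/sin 33°, and measure in substrate coordinates. Because no cutoff angle is known, electron microscopy of a scanned reference array will verify detection and check for damage.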